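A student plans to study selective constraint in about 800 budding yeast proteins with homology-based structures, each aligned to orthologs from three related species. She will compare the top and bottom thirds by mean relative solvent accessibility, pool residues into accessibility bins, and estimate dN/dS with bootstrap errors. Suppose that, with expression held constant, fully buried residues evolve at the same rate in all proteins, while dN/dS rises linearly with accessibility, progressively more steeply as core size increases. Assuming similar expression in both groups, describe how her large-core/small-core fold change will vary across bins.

The large-core group is the third with the lowest mean accessibility. Both groups share a buried rate a, so at accessibility x the fold change is (a + Lx)/(a + Sx), where the large-core slope L exceeds the small-core slope S.

The shape depends on how the intercept compares with the rising terms. Taking rough illustrative values of a = 0.03, S = 0.08 and L = 0.16 gives fold changes of 1.0 at complete burial, 1.2 at an accessibility of 0.1, 1.6 at 0.5 and 1.7 at full exposure. The ratio would look flat only if the intercept were negligible, which is unlikely because buried sites still accept some substitutions.

Residues could run short in the most exposed bins, especially for large-core proteins. However, about 270 proteins per group supply tens of thousands of residues, so this should mainly widen the error bars at that end without erasing the trend.

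Her fold change will therefore start near one in the most buried bin and rise steadily with accessibility, fastest at first and then more gently, approaching but staying below L/S. The absolute difference in dN/dS grows linearly, while the ratio bends. A first bin that includes partly exposed residues will sit slightly above one.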